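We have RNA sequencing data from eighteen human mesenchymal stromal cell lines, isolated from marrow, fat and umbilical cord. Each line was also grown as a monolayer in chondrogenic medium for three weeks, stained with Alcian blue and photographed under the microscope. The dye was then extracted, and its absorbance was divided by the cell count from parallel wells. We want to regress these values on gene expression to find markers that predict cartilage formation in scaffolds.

First derive what the regression would predict. Extraction pools dye from cells, C, with dye from deposited matrix, M, so absorbance is A = C + M.

Dividing by cell number gives C/N + M/N. Subtracting uninduced controls gives ΔC + ΔM. Neither isolates matrix, because induction can raise cellular staining too. A poor cartilage former with large C can therefore match a good one with large M.

Position separates the terms. Score the photographs for blue between and beyond cells, and regress on that alone. This score is unvalidated, so check candidate markers against scaffold cultures.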